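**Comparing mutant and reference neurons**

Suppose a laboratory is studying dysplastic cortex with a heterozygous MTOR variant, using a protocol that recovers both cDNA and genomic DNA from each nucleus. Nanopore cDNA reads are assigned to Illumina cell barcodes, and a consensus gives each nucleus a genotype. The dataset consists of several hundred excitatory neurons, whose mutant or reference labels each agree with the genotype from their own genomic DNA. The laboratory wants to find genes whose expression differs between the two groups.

An expression comparison depends on its labels. When MTOR genotypes in dysplastic cortex rest solely on barcode-matched nanopore reads and a consensus, mutant calls can outnumber the bulk DNA prediction severalfold. Such calls are therefore normally compared with the bulk allele fraction, alongside a stricter set restricted to UMIs also found in the Illumina data.

Here, however, every label agrees with genomic DNA from the same nucleus. That is more direct evidence than either a tissue-wide fraction or a UMI match could supply. Further filtering would only remove correctly labelled neurons and weaken the comparison.

The analysis therefore follows the ordinary course:

1. Join the existing genotypes to the Illumina count matrix by cell barcode.
2. Compare mutant with reference nuclei within each neuronal subtype, accounting for sequencing depth and, if there are several donors, for donor.
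3. Correct for multiple testing across genes.

The laboratory should use all the labelled neurons and report each gene's effect size and adjusted significance, together with the number of nuclei in each group.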